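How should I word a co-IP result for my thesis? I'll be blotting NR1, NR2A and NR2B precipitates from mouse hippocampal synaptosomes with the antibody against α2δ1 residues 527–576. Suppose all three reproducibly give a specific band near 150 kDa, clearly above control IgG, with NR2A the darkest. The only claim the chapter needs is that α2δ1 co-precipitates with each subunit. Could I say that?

Most people would compare each lane with control IgG and call the protein present wherever a specific band stands above it. That is the right reading here.

This internal antibody causes trouble when someone treats a blank lane as evidence of absence. In precipitates from mouse periaqueductal gray, it largely misses α2δ1 with NR1 and NR2B, which makes the association look confined to NR2A. A conclusion that rests on a missing band therefore calls for the α2 N-terminal antibody.

In the result you describe, no band is missing. Every bait brings down detectable α2δ1, and your claim concerns presence alone. Even if the antibody overlooked some of the protein in a lane, what it did detect would still be there. The darker NR2A band plays no part in your argument, since you aren't ranking the subunits.

You need no additional antibody or blot. Show the three precipitates beside their IgG controls and write, "α2δ1 co-immunoprecipitated with NR1, NR2A and NR2B from mouse hippocampal synaptosomes."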